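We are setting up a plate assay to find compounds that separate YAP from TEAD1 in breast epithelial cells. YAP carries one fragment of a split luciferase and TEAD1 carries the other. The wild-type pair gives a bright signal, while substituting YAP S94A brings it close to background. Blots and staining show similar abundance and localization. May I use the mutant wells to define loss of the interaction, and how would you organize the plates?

Yes, use S94A as your low-signal control. The mutant causes trouble when its failure to produce a downstream response, such as mammosphere growth, is taken to prove a need for TEAD. It also weakens association with SRF, so that kind of claim requires TEAD depletion alongside wild-type YAP. Your light comes from bringing tagged YAP and tagged TEAD1 together. SRF carries no luciferase fragment, and you are measuring the very interaction you want to disrupt.

1. Put replicate vehicle-treated wells of the wild-type pair and the mutant pair on every plate, spread across positions.
2. Keep DNA amounts, cell numbers and solvent concentration constant.
3. Calculate percent inhibition as 100 × (wild-type mean − compound signal) / (wild-type mean − mutant mean).
4. Retest hits over a range of doses.
5. Remove compounds that kill cells, lower either fusion's abundance or inhibit an unrelated split-luciferase pair.

Report the remaining hits as compounds that reduce YAP–TEAD1 association in cells. You can start the pilot plates with the constructs you already have.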